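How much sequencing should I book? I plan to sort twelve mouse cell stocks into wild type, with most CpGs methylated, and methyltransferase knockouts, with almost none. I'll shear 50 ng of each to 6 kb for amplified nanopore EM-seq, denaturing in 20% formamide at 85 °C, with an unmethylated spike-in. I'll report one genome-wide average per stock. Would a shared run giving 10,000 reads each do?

That depends on how much usable material survives your heating step, since conventional temperature treatments can destroy function while leaving the material in place. Cellular uptake vesicles, once frozen, can form membranes that still catch viruses but no longer fuse with them, possibly through faulty assembly.

Your long strands may well suffer too. With scarce, multi-kilobase DNA, about 67% formamide at 80 °C, which APOBEC tolerates without cleanup, gives more library and apparently more distinct molecules, probably because fewer strands break. That matters when you need coverage of individual sites.

But you want one average, to distinguish mostly methylated from almost unmethylated. Even a thousand distinct long reads contain tens of thousands of CpGs, and losing some templates cannot turn one class into the other. The standard conditions make working libraries, so keep 20% formamide at 85 °C, book the single shared run, and classify each stock by its average as planned.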